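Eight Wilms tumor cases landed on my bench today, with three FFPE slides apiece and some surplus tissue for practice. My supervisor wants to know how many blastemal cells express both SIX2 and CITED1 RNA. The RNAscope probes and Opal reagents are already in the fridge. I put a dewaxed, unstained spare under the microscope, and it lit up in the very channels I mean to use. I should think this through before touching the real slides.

If that glow hides spots, I need an alkaline peroxide photobleach, and the real decision is when. My instinct is to get it over with before the probes go on. But that harms staining, likely by breaking down the RNA, and losing either transcript would cost me a double-positive cell. Leaving it until the end could wipe out the fluorophores.

The opening I want comes once AMP1, AMP2 and AMP3 are finished. The trees are then sturdy enough to give spots, and I haven't yet added HRP or dye.

I'll keep the ordinary pretreatment, kit peroxide block included. Following amplification, I'll dip the slides in PBS and lay them in newly mixed PBS with 4.5% hydrogen peroxide and 24 mM NaOH, on the white lightbox for half an hour. Plenty of sterile deionized water and then wash buffer will clear the bleach before detection.

This order rests on little evidence, so the surplus tissue goes first, with POLR2A and dapB, treated and untreated, at identical exposures. I want darker tissue, unchanged counts and a blank negative. If I lose spots, I'll trim the time.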